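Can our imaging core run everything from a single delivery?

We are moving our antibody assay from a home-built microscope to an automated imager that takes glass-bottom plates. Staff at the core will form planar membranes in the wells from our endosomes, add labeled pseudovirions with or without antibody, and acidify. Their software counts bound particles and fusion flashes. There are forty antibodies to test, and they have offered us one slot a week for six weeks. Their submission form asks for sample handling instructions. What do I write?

Best answer: The customary instruction is "keep at −80 °C and thaw one tube per run," and its flaw is that freezing can leave endosomes unable to form a smooth, fusion-competent membrane. Binding survives, so the software would find plenty of particles, see almost no flashes and report forty excellent antibodies.

Write this instead: "Refrigerate at 4 °C on arrival. Never freeze. Use within 14 days of isolation, and coat wells on the day of imaging." Six weekly slots will therefore need three deliveries, unless you can bunch the bookings together.

Have the staff include buffer-only wells on each plate and approve them on both membrane appearance and fusion. With E as the fraction of bound particles that fuse, report inhibition as 1 − E(antibody) / E(buffer) within that plate. Older refrigerated material may give around 25% less fusion, so allow for imaging about a third more particles.

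These storage limits have little testing behind them across assay systems. Track the buffer wells against a fresh baseline, and send new endosomes early if fusion falls much further.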